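A leaky layer on day two looks like a failed blood-brain barrier culture. If it comes from mouse stem cells, it may merely be unfinished: for unknown reasons, these need a week to seal, although many human versions need two days. Any deadline taken from quick material can disqualify slower material.

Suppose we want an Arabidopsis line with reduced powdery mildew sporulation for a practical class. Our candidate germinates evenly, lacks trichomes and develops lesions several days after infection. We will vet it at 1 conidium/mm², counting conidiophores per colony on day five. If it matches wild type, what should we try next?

The still-green leaf resembles the unsealed layer, and day five is the premature deadline. Tissue death probably restricts the fungus later, so we could reject a usable line. Extra time is only part of the fix here, because resistance associated with late necrosis can also depend on inoculum density. Retest before replacing the candidate.

1. Inoculate three-week-old mutant and wild-type plants together at about 100 conidia/mm².
2. Keep a set at 1 conidium/mm² for the day-five comparison.
3. On day seven, provided lesions appeared well beforehand, stain leaves from at least ten heavily inoculated plants per genotype with trypan blue.
4. Count five random fields per leaf, retaining necrotic and empty ones, and compare conidiophores per mm².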